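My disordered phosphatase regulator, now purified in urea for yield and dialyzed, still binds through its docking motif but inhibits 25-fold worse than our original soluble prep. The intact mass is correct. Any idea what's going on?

My best bet is that urea disrupted local structure that dialysis didn't restore. Even a disordered regulator may need some structure to position its inhibitory region while docked. The short docking motif binds regardless, and the mass is unchanged. This is hard to show directly, so check the alternatives too.

First, assay both preps side by side against the same phosphatase dilution, with concentrations matched on a gel. If the original has weakened too, look at the enzyme or assay. Otherwise, take some original through urea and dialysis, alongside a sample dialyzed without urea. If only the urea sample loses inhibition while still docking, the treatment is responsible. Then work through these:

1. Soluble oligomers could bury the inhibitory region. Run both preps on size exclusion and assay the fractions. Disordered monomers elute early, so use the original as your reference. If the new prep runs larger, keep its monomer peak if active. A monomer that still inhibits poorly fits lost structure.
2. If there are cysteines, suspect a disulfide, whose 2 Da loss is easily missed. Compare the preps on a nonreducing gel, and reassay after 30 minutes with 10 mM fresh DTT.
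3. Something may have carried through dialysis. Residual urea or metal can alter phosphatase activity, and bound nucleic acid can mask a basic region. Test the final dialysate in the assay and check A260/A280. Desalting removes small molecules, while a 1 M salt wash on the affinity column removes much of the nucleic acid.
4. Deamidation in the inhibitory region adds only 1 Da and is favored by long, warm or alkaline handling. Look for it by peptide mapping if the simpler checks fail. It would require a fresh prep, kept cold near pH 7.

Carbamylation is the usual worry with urea, but a clean spectrum without +43 Da peaks largely excludes it. If your regulator needs phosphorylation to inhibit, as inhibitor-1 and CPI-17 do, check that both preps were activated equally.

Unless a simple fix restores potency, go back to the soluble route, avoiding urea, guanidine and heat, and recover yield with overnight expression at 18 °C or a cleavable MBP fusion. Save some original prep as your benchmark, and judge each batch by inhibition, since docking can hide the damage.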